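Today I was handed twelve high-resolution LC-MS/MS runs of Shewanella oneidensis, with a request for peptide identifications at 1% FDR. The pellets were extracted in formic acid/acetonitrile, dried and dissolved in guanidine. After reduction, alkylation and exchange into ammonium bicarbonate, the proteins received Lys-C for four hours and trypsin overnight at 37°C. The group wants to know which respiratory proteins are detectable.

I will use the usual two missed cleavages. I would start at five if trypsin had been given only a few hot minutes in guanidine, because long, partly cut peptides can then dominate and a narrow search never scores them. These proteins, however, were moved out of guanidine and digested overnight after Lys-C. That should give mostly short, fully cut peptides, so a higher limit would enlarge the search for little return. I will run the standard search, filter at 1% FDR and look up the respiratory proteins.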